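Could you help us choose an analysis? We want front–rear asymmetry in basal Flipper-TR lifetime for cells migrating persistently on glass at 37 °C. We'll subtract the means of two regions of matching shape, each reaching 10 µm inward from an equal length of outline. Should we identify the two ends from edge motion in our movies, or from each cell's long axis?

Your regions touch a boundary, so I first wondered whether adjoining material would be credited to your target. That happens in NMR of the pigment neuromelanin, where loosely attached compounds give peaks that get assigned to the pigment itself. In cells on glass, the outer 1–2 µm reads high, probably because the optical section catches free upper membrane, whose lifetime is about 0.25 ns longer.

To inflate a difference, though, that rim must weigh more on one side of the subtraction, as it does in edge minus interior. It occurs at retracting and protruding edges alike, and your matched regions contain equal shares, so it approximately cancels.

Use edge motion, because the gradient follows the direction of travel. Keep both regions whole, and subtract the rear mean from the front mean as planned.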